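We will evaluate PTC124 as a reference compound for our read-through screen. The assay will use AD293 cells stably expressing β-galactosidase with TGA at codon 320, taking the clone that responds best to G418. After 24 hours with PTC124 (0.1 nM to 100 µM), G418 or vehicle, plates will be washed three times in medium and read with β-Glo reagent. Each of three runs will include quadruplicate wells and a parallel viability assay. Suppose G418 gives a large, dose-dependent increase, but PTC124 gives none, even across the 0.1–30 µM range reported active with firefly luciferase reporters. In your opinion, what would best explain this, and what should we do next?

During the 24-hour exposure, any read-through produces full-length β-galactosidase, which is stable enough to outlast a few washes. Removing the drug therefore should not erase a response, and G418 confirms that the product survives handling.

At lysis, the enzyme meets β-Glo, which uses firefly luciferase to generate light. PTC124 inhibits that luciferase, so carryover could conceal a gain. However, three washes should remove most of this reversible inhibitor, and the residue would have to cancel induction across a very wide dose range. That is unlikely.

In a firefly reporter cell, by contrast, PTC124 spends the whole incubation binding and stabilizing the small amount of luciferase made by basal read-through. Enzyme accumulates, and detection reagent relieves the inhibition, giving more light without more read-through. β-Galactosidase receives no such protection.

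Provided viability is maintained, the best explanation is that PTC124 causes no detectable read-through here, and that the firefly activity reflects reporter stabilization. One clone and stop context cannot establish inactivity everywhere. G418 should serve as the screen's reference. Testing PTC124 on cells expressing wild-type firefly luciferase would check stabilization, and a full-length protein immunoblot or colorimetric β-galactosidase assay would confirm the negative result and validate future hits.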